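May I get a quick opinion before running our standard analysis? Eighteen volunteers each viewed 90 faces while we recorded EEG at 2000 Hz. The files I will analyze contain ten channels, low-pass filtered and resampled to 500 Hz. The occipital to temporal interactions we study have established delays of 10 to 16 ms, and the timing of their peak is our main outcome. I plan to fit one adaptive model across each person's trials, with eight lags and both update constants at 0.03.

Your files are already at 500 Hz, which settles the choice. A General Linear Kalman Filter fitted across trials with constants like yours is prone to overfitting at around 1000–2000 Hz, where it can lose the true driver despite fitting well. That is when you would average connectivity from individual trials instead. Your resampling has removed that condition while preserving the delays of interest, and eight lags cover the full 16 ms. Go ahead with the joint fit as planned. It will also follow the peak with less lag.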